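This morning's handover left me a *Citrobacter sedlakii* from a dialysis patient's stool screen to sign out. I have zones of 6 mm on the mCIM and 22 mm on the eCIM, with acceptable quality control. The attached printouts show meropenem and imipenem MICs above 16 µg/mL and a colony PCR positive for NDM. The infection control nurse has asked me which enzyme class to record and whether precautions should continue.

The species makes me pause, since its chromosomal SED-1 may mimic a metallo-β-lactamase in these heavily inoculated tests. That concern applies when susceptibility and gene results are missing or fail to match the zones, and then I would want a relebactam comparison or a genome.

But this isolate resists both carbapenems at the standard inoculum and has NDM, which explains its EDTA response. *C. sedlakii* can acquire such genes like its relatives. I'll sign it out as an NDM metallo-β-lactamase producer without extra work and tell the nurse to continue precautions.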